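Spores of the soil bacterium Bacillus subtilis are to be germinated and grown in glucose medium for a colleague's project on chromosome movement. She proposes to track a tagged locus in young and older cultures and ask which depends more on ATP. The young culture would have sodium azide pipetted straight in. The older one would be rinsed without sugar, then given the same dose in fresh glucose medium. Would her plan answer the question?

Give both cultures azide the same way. In glucose-grown budding yeast, adding 0.02% azide directly slows the GFA1 messenger RNA particle and POA1 chromosome locus about twice as much as dosing after a sugar-free wash. That gap is not established in Bacillus, but if it carries over, her handling could pass for an age effect. Even consistent slowing would not by itself prove that ATP drives the movement. She should rinse both cultures, give each an identically rinsed no-azide control, calculate 1 − K(treated)/K(control) from the effective diffusion coefficients K, and report the procedure exactly.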